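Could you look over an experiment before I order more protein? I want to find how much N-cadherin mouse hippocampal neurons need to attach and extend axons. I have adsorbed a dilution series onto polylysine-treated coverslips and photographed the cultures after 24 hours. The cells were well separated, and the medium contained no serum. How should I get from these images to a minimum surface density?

I would change the substrate before estimating a minimum. Neurons can grow on glass even under your conditions, with or without polylysine, apparently using proteins they release. That can conceal the point where N-cadherin becomes insufficient. Not every lab finds the same, so check cadherin-free coverslips with your cells.

Obtain hexagonal arrays of 5 nm gold dots, verified by electron microscopy, at spacings from about 30 to 140 nm. Most importantly, block the intervening glass with polyethylene glycol (PEG) silane. Put thiol-nitrilotriacetic acid on the dots and charge it with nickel. Order ectodomain with a His tag at the membrane-proximal end, which orients it, and apply 1 µg/mL in PBS overnight at 4°C. Wash five times for 15 minutes before seeding in your usual calcium-containing medium.

Confirm that PEG-only glass stays empty, that staining and growth end at the array's border, and that neurons grow on laminin. Convert spacing d in nanometers to molecules/µm² with 1.155 × 10⁶/d², assuming one per dot. Look for separate minima for attachment and outgrowth, widening the spacing if necessary.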